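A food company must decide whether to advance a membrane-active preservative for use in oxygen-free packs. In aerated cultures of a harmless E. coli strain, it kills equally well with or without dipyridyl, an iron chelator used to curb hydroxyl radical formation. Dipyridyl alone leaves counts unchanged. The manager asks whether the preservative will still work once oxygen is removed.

**Do these counts justify advancing it?**
They do not, because radical suppression was never verified. Otherwise harmless dipyridyl can heighten such a compound's radical signal, DNA damage and lethality, possibly masking protection.

**Is that happening here?**
Compounds differ and evidence is limited. Check whether dipyridyl brings hydroxyphenyl fluorescein fluorescence down to baseline in preservative-treated cells, counting survivors in parallel.

**What should decide the matter?**
Compare chelator-free killing with and without oxygen, using anaerobic starters and purged medium for the latter. Undiminished killing supports moving on to packaging trials.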